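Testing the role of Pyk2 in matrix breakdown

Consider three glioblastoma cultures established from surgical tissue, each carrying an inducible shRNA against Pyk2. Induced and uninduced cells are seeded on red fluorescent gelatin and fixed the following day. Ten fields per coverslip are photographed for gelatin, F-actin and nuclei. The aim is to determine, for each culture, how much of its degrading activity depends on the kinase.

Dark regions in such images arise wherever labeled gelatin has gone. Proteases dissolve it, typically leaving spots without bright outlines. Cells can also peel it back, leaving abrupt gaps beside bright pleats. Pyk2 depletion can provoke peeling on a coating that uninduced cells leave in place, so total dark area may rise even while digestion falls.

The two kinds of loss must therefore be separated before thresholding. A blinded observer examines unprocessed gelatin and actin from every culture and treatment, outlines tears and folds, and withholds them from background estimation and the degradation mask. One threshold is then applied to give, for each coverslip:

Degradation per cell = digested area in scorable regions ÷ nuclei in those regions.

This value is reported with torn area, the excluded fraction of cells and the percentage bearing actin puncta over digested spots. Because exclusion can itself introduce bias, independent experiments are analyzed both ways.

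These criteria are reasoned but unproven. They can be checked with the metalloprotease inhibitor GM6001, which should leave mainly mechanical gaps. Conditions that resist classification are reported as unquantifiable.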